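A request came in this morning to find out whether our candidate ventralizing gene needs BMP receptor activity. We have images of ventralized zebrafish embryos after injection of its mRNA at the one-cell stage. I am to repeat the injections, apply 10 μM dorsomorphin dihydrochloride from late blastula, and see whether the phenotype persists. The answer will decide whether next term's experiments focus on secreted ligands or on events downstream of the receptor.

The natural first attempt is to inject through the chorion and later drop those same eggs into drug. But this water-dissolved salt is reported to dorsalize much more weakly when chorions remain. Persistent ventralization could then reflect poor inhibition, and I might wrongly place our gene downstream of the receptor. I need to dechorionate before dosing.

1. I will make a 10 mM stock in water and keep aliquots at −80°C.
2. I will coat dishes thinly with 1% agarose in E3, since bare embryos tear on plastic and a thick layer would dilute the drug.
3. Around 3 hours after fertilization, all injected and uninjected embryos, including spares, go into 0.5 mg/mL pronase. I will stop as soon as swirling collapses the first chorions.
4. After three E3 washes, I will keep them submerged and use a wide, fire-polished glass pipette.
5. At 4 to 4.3 hours, about 30 embryos per group go, with little carryover, into 5 mL of E3 containing 5 μL of either stock or water.
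6. They will develop in darkness at 28°C to 85% epiboly. I will fix most in 4% paraformaldehyde overnight at 4°C, then wash and store them in methanol.

The uninjected, drug-treated group tells me whether the rest can be interpreted. It should be moderately dorsalized, with strong aldh1a2 extending ventrally and ventral cyp26a1 gone. Marginal and anterior neurectodermal cyp26a1 do not count. Live siblings should be elongated at early somite stages and have tail defects at one day. If these signs are faint, I will confirm that the chorions were off before considering more drug, which risks off-target effects.

The chorion effect is an unquantified observation from a single laboratory, and restricted access is only its likely explanation. I can check it by adding intact drug and water groups from the same clutch.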